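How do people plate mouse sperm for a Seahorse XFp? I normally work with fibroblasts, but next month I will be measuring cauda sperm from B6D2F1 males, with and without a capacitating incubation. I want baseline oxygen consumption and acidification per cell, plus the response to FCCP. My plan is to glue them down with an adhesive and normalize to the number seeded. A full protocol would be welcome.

The XFp gets its rates by briefly enclosing 2 µl beneath the sensor. With about 8 × 10⁶ sperm in a 200 µl well, that space holds enough free cells to give steady rates, so the adhesive is unnecessary. Oxygen drops considerably during each reading, but returns fully in between, and FCCP still stimulates respiration.

Plan on two males per plate. Finish capacitation first, and dispense 80 µl of sperm at 100 × 10⁶/ml into six wells, reserving two blanks. Centrifuge for one minute in each orientation at 1,300 × g and take off the supernatant. Give every well 200 µl of modified Tyrode's (pH 7.4, 37°C, with NaCl replacing HEPES and bicarbonate), bringing the cells back into suspension.

After 12 minutes of equilibration, run cycles with a two-minute mix, a one-minute wait and a three-minute measurement. Discard the first two, average the third through sixth for your baseline, and then inject FCCP. In capacitated sperm the response doesn't plateau within three readings, so you may underestimate the maximum.

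Don't normalize to the number seeded, since only 1% of an even suspension is being read. At the end, mix each well, count a 10 µl sample and use:

Rate per sperm = measured rate / (sperm per µl × 2 µl).

Look for settled cells before you do that mixing. The formula takes even dispersion for granted, and stable traces don't establish it. Extra sperm under the sensor would push the value up, so if your groups settled differently, you could mistake that for an effect of capacitation.

Start with a pilot of eight untreated cycles and a final injection of rotenone and antimycin A, both at 1 µM. Should raw oxygen recover only partly, try mixing longer or loading fewer cells. If it comes back completely every time, the rates stay flat from cycle three and the inhibitors bring respiration down, leave out the adhesive.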